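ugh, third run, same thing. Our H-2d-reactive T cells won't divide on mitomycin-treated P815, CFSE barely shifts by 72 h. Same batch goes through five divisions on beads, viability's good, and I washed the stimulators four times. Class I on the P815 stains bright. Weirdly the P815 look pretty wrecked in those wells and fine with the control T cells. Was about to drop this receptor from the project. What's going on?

Keep the receptor. Selective damage to the P815 suggests your cells recognize and kill them, which can happen without measurable division. Let killing decide: run an overnight assay on untreated P815, with H-2b EL4 as the negative target and control T cells alongside. If that's specific, use it as your readout. CD137 can confirm recognition.

For proliferation, run irradiated or mitomycin-treated BALB/c splenocytes (H-2d) in parallel, with responder-strain splenocytes as the control. They can reveal responses that P815 misses. Why is uncertain, but the likely problems are:

1. Costimulation is missing. P815 has little CD80 or CD86, which division needs more than killing does. Add 1 to 2 µg/mL anti-CD28 and 20 to 50 IU/mL IL-2, or use CD80-expressing P815.

2. The stimulators die too soon. Add fresh treated P815 at 24 hours.

Try each fix separately and together, with control T cells, and read at 96 hours.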